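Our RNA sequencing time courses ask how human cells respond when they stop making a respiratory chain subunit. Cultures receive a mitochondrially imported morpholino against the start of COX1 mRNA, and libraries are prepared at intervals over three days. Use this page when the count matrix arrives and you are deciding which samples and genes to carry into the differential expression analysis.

1. Treat COX1 mRNA as an outcome that may drop fast and far, and never exclude a sample for that drop alone. Assuming that a non-cleaving reagent leaves its target level constant could remove your best-silenced cultures. That assumption holds in isolated mitochondria but can fail in cells.
2. Normalize to nuclear genes, then compare COX1 with untargeted mitochondrial mRNAs during the first 48 hours. Steady neighbors and steady mitochondrial DNA copy number argue against general damage.
3. Sequence cells given a morpholino that pairs about 200 nucleotides into the message. These should keep both COX1 synthesis and RNA, showing that pairing alone is insufficient.
4. Establish knockdown in parallel cultures by labeling fresh mitochondrial proteins under emetine. Read counts cannot substitute, because RNA responses vary by target and each needs its own measurement.
5. Describe translation-dependent loss as a hypothesis, and check that depletion occurs in your line. For reasons still unclear, some labs see less COX1 mRNA after ribosome inhibition, while others see more or the same amount. Claiming degradation would also require half-life measurements.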